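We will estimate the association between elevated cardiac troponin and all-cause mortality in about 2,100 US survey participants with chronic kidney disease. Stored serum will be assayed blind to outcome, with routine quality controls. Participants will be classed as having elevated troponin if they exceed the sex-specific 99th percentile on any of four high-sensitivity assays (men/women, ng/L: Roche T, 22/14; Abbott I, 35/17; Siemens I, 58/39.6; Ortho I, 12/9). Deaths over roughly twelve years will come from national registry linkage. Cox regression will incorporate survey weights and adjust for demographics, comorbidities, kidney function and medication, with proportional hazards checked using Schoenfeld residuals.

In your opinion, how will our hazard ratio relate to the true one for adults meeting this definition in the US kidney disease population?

If your estimate turned out wrong despite clean quality controls and residuals, I would look first at the stored serum, because assay controls cannot see troponin lost in the freezer. Degradation would move some truly elevated participants into the reference group. However, troponin is reasonably stable in deep-frozen serum, and modest losses would reclassify mainly people near a cut-off who are positive on no other assay. Substantial distortion would need extensive loss, which nothing here suggests.

I would next consider pooling the four assays. They do identify different people, and in kidney disease troponin T will probably flag many more than the troponin I assays, so your elevated group will contain a mixture of risks. But your target is defined by that same any-assay rule. The US population contains the same mixture, and the weighted sample should reproduce it. Pooling would mislead only if you applied the result to a single assay or read it as the risk for every positive person.

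Finally, registry linkage can miss deaths without either check noticing. Missing a few percent in both groups would barely move a hazard ratio. The losses would have to be sizeable and depend on troponin status after demographic adjustment, which is unlikely with national linkage for all-cause mortality.

I expect your hazard ratio to be close to the true adjusted association for adults meeting this definition in the population the survey represents, with no material bias in either direction. Twelve years should yield many hundreds of deaths, giving a 95% interval of very roughly 15–25% either side of the estimate, with strata and clusters included in the variance calculation. You can report it as the prognostic association of elevation on any of the four assays.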